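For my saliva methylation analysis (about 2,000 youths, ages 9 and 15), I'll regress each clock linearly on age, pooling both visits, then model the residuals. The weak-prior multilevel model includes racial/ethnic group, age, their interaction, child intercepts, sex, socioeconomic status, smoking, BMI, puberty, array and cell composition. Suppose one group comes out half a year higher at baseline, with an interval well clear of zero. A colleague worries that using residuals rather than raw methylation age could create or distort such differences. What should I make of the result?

I first ask what residualising actually subtracts. Each observation loses a common intercept plus a common slope times age. That line is the same for every group, so two children of the same age lose exactly the same amount, and their difference is untouched.

Could the cancellation fail? The groups might have been sampled at slightly different ages, and the pooled slope might be wrong because it ignores repeated measures or is influenced by array and puberty. That would matter if I compared residuals without adjusting for age again. Here, though, the second model contains both an intercept and age, so it absorbs whatever line was removed. Using raw methylation age would shift those two coefficients while leaving the group and group-by-age coefficients the same. This is exact for the corresponding likelihood fit, and with about 2,000 youths, weak priors should make a negligible difference. For the same reason, uncertainty in the first slope does not need adding to the group interval. Trouble would require something like separate regressions by group or omitting age from the second model, and neither applies.

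I would also check what baseline means. With an interaction, the group coefficient is the difference where the age variable equals zero, so age should be centred at 9 or the contrast evaluated there. That is a matter of reading the model correctly and applies equally to either outcome.

So I would take the result as it stands: that group scores about half a year higher on this clock at baseline, conditional on the listed covariates, and residualising did not create the gap. It remains a difference in a saliva clock score, without establishing its cause or health significance. Refitting with raw methylation age should show your colleague essentially the same estimate and interval.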